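A histidine-tagged protein joined to a positively charged peptide can run straight through the nickel column meant to catch it. The tag is possibly hidden, though clumping could also explain it. Any method that grips one small site can miss plentiful material.

Exercise.

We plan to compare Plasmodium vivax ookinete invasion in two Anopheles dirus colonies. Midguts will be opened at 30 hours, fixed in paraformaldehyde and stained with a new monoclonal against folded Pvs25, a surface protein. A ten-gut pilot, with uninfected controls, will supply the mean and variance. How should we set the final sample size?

Solution. The pilot depends on one site surviving chemical treatment, and an altered site makes its owner look scarce. The antibody replaces the column here, so pilot counts could be falsely low and the calculation worthless.

This is only a suspicion, but in P. falciparum the anti-Pfs25 clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably because its epitope changes. Uninfected controls cannot reveal that. It works on unfixed guts for early oocysts and on acetone-fixed bloodmeal smears.

Before the pilot, split known positive bloodmeal ookinetes and stain them unfixed and fixed. A suitable antibody should detect both equally. Otherwise, base the sample size on counts from complete, Giemsa-stained series of 2 µm sections.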